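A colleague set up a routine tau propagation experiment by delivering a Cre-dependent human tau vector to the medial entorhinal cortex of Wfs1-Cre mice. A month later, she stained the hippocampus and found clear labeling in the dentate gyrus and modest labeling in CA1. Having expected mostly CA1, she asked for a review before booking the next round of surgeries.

Most people would first regenotype the mice or replace the vector, assuming leaky expression. Check injection depth before doing either, since this pattern can arise with Cre specificity intact. At AP −4.85 and ML +3.45 mm, DV −3.3 mm yields CA1-selective spread, while DV −3.7 mm yields dentate spread with less in CA1. Have someone who has not seen the hippocampi locate each injection's center and lower edge. Support for this shift is still slim, so try both depths with a Cre-dependent reporter, then use the dorsal site if its axons end in CA1.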